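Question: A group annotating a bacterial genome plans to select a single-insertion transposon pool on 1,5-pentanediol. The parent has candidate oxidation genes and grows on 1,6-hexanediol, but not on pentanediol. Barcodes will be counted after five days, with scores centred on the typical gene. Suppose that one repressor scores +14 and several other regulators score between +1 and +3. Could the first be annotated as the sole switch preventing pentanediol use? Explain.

Model answer: The measurement is comparative, and its reference group is inactive. Under those conditions, slight function yields extreme enrichment. Perturbing components individually also cannot show how they act jointly.

Thus +14 indicates an advantage over nongrowing mutants, and is compatible with very poor growth. The annotation could overstate this gene and omit a second repressor, which might control other reactions in the pathway.

A towering score does not prove one deletion sufficient, and a modest hit may be required despite having no effect alone, although how often is unknown. The group should screen neighbouring diols and a control sugar, seeking a regulator that exceeds fitness 1 and t-score 4 on pentanediol, scores strongly on a related diol only, and adjoins negatively scoring catabolic genes. They should build both in-frame singles and the double together, and compare growth with the parent. A clearly superior double would refute the annotation.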